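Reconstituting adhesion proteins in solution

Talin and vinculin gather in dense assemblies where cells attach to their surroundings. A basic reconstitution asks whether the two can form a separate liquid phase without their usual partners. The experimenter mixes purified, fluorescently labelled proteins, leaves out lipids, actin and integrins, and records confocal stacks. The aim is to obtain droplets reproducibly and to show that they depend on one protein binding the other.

Most people begin with vinculin N773A/E775A, because it is known as an activated mutant. Expect essentially no droplets from it. Vinculin's head holds its tail through two contacts, and this pair of substitutions weakens only one. A protein that passes a binding assay can still be too closed to draw autoinhibited talin into a network.

1. Prepare full-length human vinculin with both contacts disrupted, combining N773A/E775A in the head with K944Q/R945Q/K1061Q in the tail. This choice matters most. Bacterial expression with a C-terminal SNAP–His tag works and permits labelling. The talin-binding D1 fragment is no substitute, probably because it cannot connect talin dimers.
2. Prepare full-length talin-2, including its dimerisation domain. Talin-1 makes smaller droplets. The talin-2 substitution E1772A increases condensation, although that mutant does not condense alone.
3. Premix the stocks and dilute them into 10 mM imidazole at pH 7.5, 50 mM KCl, 1 mM MgCl2, 1 mM EGTA, 0.2 mM ATP, 1 mM DTT and 0.25% methylcellulose (4000 cP), with an oxygen scavenger. Include salt from the stocks in your calculation, since condensation is salt-sensitive.
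4. Try an equimolar series from 1 to 6 µM. Image after one hour at room temperature, and choose a working concentration from total droplet volume.
5. Look for spherical shape, fusion and recovery after photobleaching. Compare samples of equal age, because recovery slows with maturation.
6. Run specificity controls. Wild-type vinculin should fail, as should the fivefold mutant with A50I added to block talin binding. Removing talin's dimerisation domain should strongly suppress condensation.

If the field stays empty, verify the vinculin construct before adding crowder. The two-contact requirement was established in crowded, low-salt solution and may differ in other buffers or in cells. It also lapses when something else opens talin, as excess integrin β1D tail peptide does.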